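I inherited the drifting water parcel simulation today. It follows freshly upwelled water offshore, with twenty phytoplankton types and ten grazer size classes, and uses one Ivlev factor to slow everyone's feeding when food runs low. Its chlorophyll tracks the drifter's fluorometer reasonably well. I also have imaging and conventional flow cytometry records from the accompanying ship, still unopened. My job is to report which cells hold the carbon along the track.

A quick report could wrongly award the coast to cyanobacteria. That common Ivlev factor may shelter tiny cells enough to leave diatoms last, and fluorescence would never tell me.

I need small grazers to keep eating at food levels where large ones quit. I'll set T = 0.012·V^0.27 mmol C/m³ from each grazer's volume in µm³, then replace its preference-weighted food F with max(F − T, 0) throughout the feeding response.

The scaling lacks experimental confirmation, so I'll keep the original run and judge both against carbon estimated from cytometry.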